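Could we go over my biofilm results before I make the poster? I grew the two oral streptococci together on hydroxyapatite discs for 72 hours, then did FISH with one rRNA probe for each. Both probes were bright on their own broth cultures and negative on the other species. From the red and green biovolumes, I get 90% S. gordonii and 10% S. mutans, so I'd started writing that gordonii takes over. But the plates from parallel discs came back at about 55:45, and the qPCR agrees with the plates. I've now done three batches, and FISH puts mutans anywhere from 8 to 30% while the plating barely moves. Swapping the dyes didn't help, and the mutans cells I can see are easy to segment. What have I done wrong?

Most likely your FISH is missing much of the S. mutans, so drop "gordonii takes over" for now. Plating and qPCR agree, and broth controls don't show that a probe works in a mature biofilm. Dividing by red plus green hides any missed cells and inflates the better-detected species.

1. Poor permeabilization is my first suspect, especially if you grew them with sucrose, which buries mutans in glucan. Try lysozyme at 10 mg/ml at 37 °C for 10, 20 and 40 minutes. Choose the time where mutans counts plateau before gordonii starts to fade.
2. Starved or acid-stressed cells at 72 hours may have too little rRNA. Compare a 24-hour disc, and if only the older cells stay dim after lysozyme, try doubly labelled probes.
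3. Mutans forms patchy microcolonies that are easily missed or washed off. Take about ten random, full-depth stacks per disc, and compare biomass before and after processing.

The quickest check is to add a general DNA stain such as DAPI plus the broad bacterial probe EUB338 in a spare channel, and hybridize a 72-hour mutans-only disc alongside. Clusters of DNA-stained cells without any probe signal point to the first two causes. Cells bright with EUB338 but neither species probe implicate a species probe, so consider another rRNA target site. If nearly everything is red or green, look at sampling or loss. Easy segmentation only tells you about the cells that lit up. Since your batches vary, compare red plus green with the total biovolume on every disc, and report any shortfall as unassigned.

For the poster, report coexistence at roughly 55:45 by plating and qPCR, and use the FISH images to illustrate arrangement, noting that mutans is probably underdetected.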